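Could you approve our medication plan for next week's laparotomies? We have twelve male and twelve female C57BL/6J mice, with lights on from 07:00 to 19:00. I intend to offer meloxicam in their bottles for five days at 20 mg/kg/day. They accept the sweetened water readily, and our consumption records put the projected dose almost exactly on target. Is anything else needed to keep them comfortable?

Approving this from consumption alone would mistake a full daily dose for continuous cover. Mice drink mostly at night, and their meloxicam levels halve every 2.3 hours. Without further drinking, 0.5^(6 ÷ 2.3), or 16%, remains by 13:00. Expect later levels below the estimated therapeutic range, though breakthrough pain is unproven. Your five-day course can also cause gut injury and severe illness, especially in females, so do not increase it. Ask your veterinarian about switching to carprofen, cover surgery and early recovery separately, and check pain relief shortly before 19:00.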